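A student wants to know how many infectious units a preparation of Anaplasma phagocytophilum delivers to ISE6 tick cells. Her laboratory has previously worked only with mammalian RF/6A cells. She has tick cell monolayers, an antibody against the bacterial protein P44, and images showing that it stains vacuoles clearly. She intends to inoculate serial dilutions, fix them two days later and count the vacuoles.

**1. Why might her count misrepresent the inoculum?**

One vacuole equals one infectious unit only until release begins. Exocytosis then removes primary vacuoles and seeds secondary ones. In RF/6A cells this starts at about 18 h and can leave counts severalfold low by 26 h.

**2. How should she preserve a single round of infection?**

She should block the bacterial protein synthesis that release requires. In RF/6A cells, that means adding 105 µM chloramphenicol at 16 h and leaving it until fixation at 24 to 26 h. Those times are not established for tick cells. She should transfer hourly supernatants from washed, infected cultures onto fresh cells, identify when infectious progeny first appear, and treat her titration wells about two hours before that time.

**3. How does she check and calculate the result?**

Vacuoles should be full, without clusters of tiny secondary ones, and counts should halve across twofold dilutions. She multiplies the mean count per field by the well-to-field area ratio and the fold dilution, then divides by the inoculum volume in ml.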